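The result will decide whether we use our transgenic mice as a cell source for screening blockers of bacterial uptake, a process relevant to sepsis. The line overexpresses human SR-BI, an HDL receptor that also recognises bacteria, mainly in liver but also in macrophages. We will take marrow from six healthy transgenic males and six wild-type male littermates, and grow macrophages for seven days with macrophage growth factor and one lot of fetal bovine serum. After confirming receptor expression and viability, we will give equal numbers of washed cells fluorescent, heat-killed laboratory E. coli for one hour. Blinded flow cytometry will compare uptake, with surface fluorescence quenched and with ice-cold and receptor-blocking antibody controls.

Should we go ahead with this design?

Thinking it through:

Your cytometer will record the fluorescence remaining in each macrophage after quenching, so the first question is whether that represents bacteria inside the cell. Extra SR-BI could hold more E. coli on the surface without internalising them. Quenching removes most of that signal, and the ice-cold sample, where binding continues but engulfment stops, shows how much escapes. Because the bacteria are dead, differences in their growth or survival cannot distort the comparison either.

Next, any extra uptake has to belong to SR-BI. Macrophages have several other receptors for bacteria, and your line expresses the transgene mainly in liver, so the increment could be modest. However, you are confirming expression in the cultured cells, and the blocking antibody will show how much uptake depends on the receptor. A small blockable component would be a useful answer about their suitability for screening.

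The mice themselves could also differ in ways that carry into the dish. High liver SR-BI lowers circulating HDL, which can alter cell cholesterol and the supply of cholesterol for adrenal steroids. That would matter in a whole-animal challenge, and possibly in freshly collected macrophages. Your cells, though, will develop from precursors through several divisions over seven days in the same serum lot, replacing and diluting their original lipids away from the donor's hormones. Washing then removes loose serum lipoproteins that might compete for the receptor, while equal cell numbers and the viability check cover differences in growth.

Finally, six mice per group gives you a good chance of detecting a difference of around 1.8 times the standard deviation between animals. Subtler effects could be missed, but a practical screen needs a large, consistent signal anyway. Using littermates of one sex limits background variation, and blinding protects the gating.

Yes, go ahead as planned. I am confident that this design can tell you whether these mice supply macrophages with enough receptor-dependent uptake for your screen.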